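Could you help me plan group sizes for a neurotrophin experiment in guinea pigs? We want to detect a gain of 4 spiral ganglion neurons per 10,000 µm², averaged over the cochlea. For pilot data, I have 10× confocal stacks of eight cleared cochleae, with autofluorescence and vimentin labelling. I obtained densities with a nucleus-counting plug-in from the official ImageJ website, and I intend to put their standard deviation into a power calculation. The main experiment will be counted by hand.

Your plug-in came from the official ImageJ website, so your pilot may be on a different scale from your planned hand counts. If it is ITCN, that version reportedly has no threshold setting, runs at 0.0 and gives about 1.6 times the manual count. Scaling densities by 1.6 also scales their standard deviation. For a fixed absolute difference, sample size follows the variance, so you could request about two and a half times the animals you need.

First, open the dialog and see whether a threshold field is present. If it is absent, rerun the pilot in the UC Santa Barbara version at 0.1.

For a provisional calculation, multiply each whole-cochlea density obtained at 0.0 by 0.63. This is a thinly supported average and will not reliably recover the variation between animals.

Next, ask a blinded colleague to hand-count some of the same areas in every turn. The manual total divided by the automated total gives your own, preferable factor.

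Finally, calculate group sizes from the checked densities, and state the version, threshold and any correction in your application.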